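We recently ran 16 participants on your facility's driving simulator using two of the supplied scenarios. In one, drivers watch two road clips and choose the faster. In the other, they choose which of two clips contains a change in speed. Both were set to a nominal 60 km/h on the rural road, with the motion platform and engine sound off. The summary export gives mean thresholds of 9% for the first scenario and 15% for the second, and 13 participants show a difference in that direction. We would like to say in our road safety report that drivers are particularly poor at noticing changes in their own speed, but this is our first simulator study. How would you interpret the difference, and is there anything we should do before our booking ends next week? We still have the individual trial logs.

I would hold off on that claim. The difference looks reliable (13 of 16 gives p of about 0.02 on a two-sided sign test), but it may reflect how the scenarios define threshold.

If the changing clip steps symmetrically around 60 km/h, a 15% jump runs from 55.5 to 64.5. That is only 7.5% away from the steady clip at any moment, against 9% in the first task. Equal sensitivity would predict a jump threshold near 18% if drivers compare the clips' end speeds, or about 13% if they compare the change within each clip, so 15% would show no particular weakness. If the clip instead starts at 60 and rises halfway through, do not halve the jump. Comparing end speeds then predicts 9%, although an ideal observer accumulating evidence over time would need about 13%, because the difference is present for only half the clip.

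Before the booking ends, I would do the following:

- Plot actual speed against time for a few trials from each scenario. This is the quickest way to establish the profile and what the percentage means, including whether it is inflated by dividing by a starting speed below 60. If the logs lack speed traces, replay the trials with recording on.
- Check that clip duration, staircase rule and percent-correct criterion match, and whether everyone did the scenarios in the same order.
- Provided the comparison clip stays at 60, refit each person's data in both tasks against (end speed − 60) / 60, then report the ratio between tasks with a confidence interval. Give the full jump separately.
- Reserve a session now in case the settings differ. Use it to rerun as many drivers as possible with matched settings and counterbalanced order.
- Export the scenario files, speed traces and software version while you have access.

If change thresholds remain reliably higher, you can report poorer visual detection of speed changes under these conditions. With motion and sound off, participants lacked cues that real drivers use to notice acceleration, so any spare time is best spent on a block with both on.

For now, you could write: "In a visual-only simulation at 60 km/h, thresholds averaged 9% for differences between clips and 15% for changes within a clip, although these measures may not be directly comparable."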